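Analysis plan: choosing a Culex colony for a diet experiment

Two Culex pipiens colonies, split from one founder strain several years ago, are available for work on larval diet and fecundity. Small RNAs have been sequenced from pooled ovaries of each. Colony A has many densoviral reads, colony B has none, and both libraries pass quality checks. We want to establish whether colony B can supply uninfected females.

Viral small RNAs arise largely when host silencing pathways process viral transcripts, so their abundance depends on the host's response as well as on the virus. In cultured mosquito cells, one densovirus-infected stock can produce many while another of the same line produces essentially none. The evidence is narrow and may not extend to ovaries, so we will check both colonies directly. Until then, B is "undetermined; no viral small RNAs detected."

1. We will extract total RNA from ovaries and whole larvae and prepare untreated, DNase-treated and RNase-treated portions.
2. Random-primed cDNA will be tested for two viral regions and a ribosomal protein gene, with positive, no-template and no-reverse-transcriptase controls.
3. DNase-resistant products that depend on reverse transcription will be scored as transcripts, and RNase-resistant products as DNA.
4. We will require agreement between the viral regions. If A's reads are mainly antisense piRNAs from one segment, primers will lie outside that possibly integrated sequence.

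Colony B qualifies only after a controlled negative test. A confirmed positive excludes it, however good its library.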